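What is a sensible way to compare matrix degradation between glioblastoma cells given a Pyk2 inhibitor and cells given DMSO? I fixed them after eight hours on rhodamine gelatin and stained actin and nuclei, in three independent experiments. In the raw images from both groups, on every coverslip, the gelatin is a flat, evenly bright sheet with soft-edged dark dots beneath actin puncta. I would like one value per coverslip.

Threshold the dark area and divide it by the number of nuclei. That is the standard analysis, and it suits your images.

It becomes misleading when a treatment changes adhesion or contractility so that cells drag the coating off the glass, as can happen after Pyk2 knockdown. The resulting holes have sharp edges beside bright, gathered gelatin, and they need separate scoring because software counts them as digestion. You describe flat, even gelatin in the raw images of both groups, including the treated one, with dots where invadopodia should be. There is therefore nothing to exclude and no reason to change your coating.

Correct for uneven illumination if necessary, then pick one threshold that separates intact gelatin from clear dots and apply it to both groups. Add up the dark area across each coverslip's fields and divide by the nuclei in those same fields. Compare inhibitor with DMSO using the three experiments as your replicates.

Also give the percentage of cells with actin puncta over dark spots, since the amount digested can change while the proportion of digesting cells stays steady.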